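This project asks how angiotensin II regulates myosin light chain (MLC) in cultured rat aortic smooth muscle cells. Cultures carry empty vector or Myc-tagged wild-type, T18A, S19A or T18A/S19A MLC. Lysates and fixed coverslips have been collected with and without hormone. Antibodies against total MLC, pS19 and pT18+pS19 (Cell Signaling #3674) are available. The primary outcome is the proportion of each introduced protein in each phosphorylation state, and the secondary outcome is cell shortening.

A conventional MLC band contains all phosphorylation states together, and its intensity reflects whichever of them the antibody binds. Kinases can still modify T18 after S19 is replaced, and #3674 recognizes that singly phosphorylated S19A protein on immunoblots. Scoring by the antibody's name would therefore assign two phosphates to a protein carrying one. We will assign phosphate number by mobility.

1. We will blot every construct, with and without hormone, using all three antibodies. After stimulation, we predict #3674 bands for wild type and S19A, and none for T18A or T18A/S19A. We predict pS19 bands for wild type and T18A only.
2. Vector lanes will identify endogenous MLC. It will not serve as an internal standard, because overexpression can suppress it.
3. The same lysates will run on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before transfer, gels will soak for 30 minutes in transfer buffer containing 2 mM EDTA, then for 15 minutes without EDTA.
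4. Parallel membranes will receive each antibody. Myc-tagged wild type will define the zero-, one- and two-phosphate positions, in ascending order. Any S19A signal must occupy the one-phosphate position, and the double mutant must lack phospho-specific signal, before we proceed.
5. Proportions will come exclusively from the total-MLC membrane, calculated as each band's density divided by the sum of all three.
6. Coverslips will be validated independently for each construct. The antibody can seem strictly di-phospho-specific in staining, as it does in native lysates, so dark S19A cells will not be scored as lacking pT18.

The shortening analysis will use T18A/S19A as its loss-of-function condition, since single mutants may retain activity.

Our predictions rest on one antibody in porcine endothelium and do not specify band strength. If the kinases activated here phosphorylate T18 poorly, the S19A band may be weak or absent. We will check this by looking for shifted S19A on the total-MLC membrane.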